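A malaria gene that resists every attempt at disruption looks essential, but it may be nothing of the kind. The technique sometimes fails on dispensable genes too, and in a family where nearly all are dispensable, those failures can outnumber the true requirements. Whenever the thing sought is scarce, occasional mistakes on the ordinary majority can dominate the tally.

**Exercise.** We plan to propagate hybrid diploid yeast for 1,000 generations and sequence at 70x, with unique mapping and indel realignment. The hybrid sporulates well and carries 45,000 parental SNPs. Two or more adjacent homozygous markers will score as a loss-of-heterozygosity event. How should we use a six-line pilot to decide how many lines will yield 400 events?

**Solution.** The calculation rests on a count of rare exceptions among many tests, and even a low error rate can swell such a count. Heterozygous markers correspond to the dispensable genes, and falsely homozygous runs to the failed disruptions. The pilot could therefore overstate events per line, leading us to start too few lines. More replicates would only make the inflated average more precise.

Even with this depth and processing, tracts of fewer than ten SNPs, especially two or three, can be false, probably through errors in genotyping the diploid. Begin by counting only runs of at least ten, before merging neighbours, unless a shorter run is independently confirmed.

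To calibrate that threshold, sporulate several pilot lines and sequence all four spores of a tetrad from each. Real tracts segregate 4:0, whereas 2:2 or an occasional 3:1 means that the line was still heterozygous. Choose the smallest SNP count at and above which no tract is contradicted, recount the pilot, and divide 400 by the corrected mean per line.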